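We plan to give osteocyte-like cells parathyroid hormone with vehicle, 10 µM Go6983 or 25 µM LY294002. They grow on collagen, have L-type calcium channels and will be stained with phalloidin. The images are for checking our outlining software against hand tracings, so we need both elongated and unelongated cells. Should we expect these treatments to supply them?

Using one inhibitor per kinase normally makes me cautious, since a drug's side activities can move the same readout as its intended one. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can raise its release, probably by also inhibiting enzymes that consume it. Your two drugs both reportedly affect L-type channels, and so could falsely suggest that elongation requires PKC and PI3K.

That error arises only when you name the target responsible. You are asking whether software traces an outline as a person would, and the answer doesn't depend on which protein the drug acted on. The channel effect may well occur, at no cost to you.

Expect elongation with hormone plus vehicle, and little with either inhibitor. Run the plate as planned, label the images by treatment, and compare the outlines with your tracings.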